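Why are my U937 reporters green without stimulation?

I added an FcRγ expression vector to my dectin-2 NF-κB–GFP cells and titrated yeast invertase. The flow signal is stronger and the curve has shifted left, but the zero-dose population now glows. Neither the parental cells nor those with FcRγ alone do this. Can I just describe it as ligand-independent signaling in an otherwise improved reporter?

Zero-dose wells still contain the cells' own glycans, which sensitized dectin-2 probably recognizes. Support for this is narrow, so check yours. Grow cells in 25 mM mannose versus 25 mM galactose for 48 hours, letting old GFP clear, then mock-stimulate for 16 hours. A mannose-specific decrease, with dectin-1 responses preserved, points to self-recognition.

"Improved" needs checking too, since a brighter, left-shifted response can convey less information. From each line's single-cell titration, calculate dose–GFP mutual information and maximize it over dose probabilities. A lower maximum means poorer dose discrimination.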